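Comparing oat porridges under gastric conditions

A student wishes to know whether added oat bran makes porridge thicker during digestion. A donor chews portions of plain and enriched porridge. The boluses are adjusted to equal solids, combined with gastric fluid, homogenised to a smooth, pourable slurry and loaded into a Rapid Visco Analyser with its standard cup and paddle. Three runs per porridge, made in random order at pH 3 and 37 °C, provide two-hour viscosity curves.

The choice of cup depends on the state of the sample when stirring begins. An intact chewed bolus is a cohesive lump in thin liquid, and a paddle can drag it around a smooth cup without mixing it. Such samples call for three thin vertical wall baffles, which narrow the gap to about 1 mm and give the lump something to break against.

Here the samples were homogenised before loading. No lump remains to ride on the paddle, so the standard cup is appropriate and the student can use the curves as recorded.

Take the final apparent viscosity from each run, using the same closing interval throughout. Calculate the mean and standard deviation for each porridge, and report the difference with its uncertainty. State the solids content, temperature and paddle speed, because apparent viscosity depends on all three. Plot the full curves to show when any thickening occurs.

The result answers the student's question for dispersed porridge. It gives no disintegration time for an intact mouthful and does not by itself predict glucose release.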